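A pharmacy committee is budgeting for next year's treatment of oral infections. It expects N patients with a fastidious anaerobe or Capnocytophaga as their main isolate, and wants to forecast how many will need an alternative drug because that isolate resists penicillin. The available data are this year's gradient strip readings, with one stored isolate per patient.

First retest a random sample of the strip-susceptible isolates by reference agar dilution, using the same breakpoint. Confirm the strip-resistant ones in that run too.

The reason follows from how the readings arise. An isolate counts as resistant when its measured inhibitory concentration is high enough. Penicillin strips tend to read low in these organisms, moving some resistant isolates into the susceptible group. Multiplying N by the strip rate would carry that shortfall into the budget, possibly covering only about half the need.

Resistance therefore has two components. Let p be the fraction of all isolates that were strip-resistant and confirmed. Provided false resistance is negligible, the strip-susceptible fraction is 1 − p. If a fraction q of the retested susceptible isolates proves resistant, the hidden component is (1 − p)q. Adding the components gives the forecast:

Expected patients = N × [p + (1 − p)q].

Trusting the susceptible readings amounts to assuming that q is zero. When p is small, even a modest q dominates the answer. Existing evidence is too sparse to supply q, so measure it locally.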